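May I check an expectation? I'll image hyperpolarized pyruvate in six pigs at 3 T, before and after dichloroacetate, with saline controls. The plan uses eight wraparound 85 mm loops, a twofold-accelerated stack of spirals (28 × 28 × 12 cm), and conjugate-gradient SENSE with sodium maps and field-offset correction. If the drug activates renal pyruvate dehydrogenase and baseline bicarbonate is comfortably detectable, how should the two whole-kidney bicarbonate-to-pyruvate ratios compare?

The expected signal change comes from pyruvate dehydrogenase releasing the label of [1-¹³C]pyruvate as carbon dioxide. Carbonic anhydrase equilibrates this with bicarbonate quickly relative to signal decay, which takes tens of seconds. At tissue pH, roughly 90% ends up as bicarbonate, so this step should neither saturate nor hide increased flux.

One concern is noise from acceleration. Halving the samples conventionally costs a factor of about 1.4 in signal-to-noise, multiplied by a geometry factor of perhaps 1.1 to 1.3 for eight surrounding loops. Hyperpolarization recovers some of this, because fewer excitations permit larger flip angles. Even without that benefit, an illustrative whole-kidney signal-to-noise of 20 would fall only to about 11 to 13. That means roughly 8 to 9% uncertainty per scan, too little to hide a change of several tens of percent across six animals.

Residual fold-over is another concern. Eight 85 mm loops span roughly 70 cm, implying a trunk diameter of about 22 to 25 cm with modest gaps, which fits the 28 cm field. Sodium and carbon frequencies differ by only about 5%, so their sensitivity patterns should be similar, and offset correction limits spiral blurring. Smooth sensitivity errors largely cancel in the ratio, while leftover spiral aliasing tends to be diffuse and similar between scans. To erase a 50% bicarbonate increase, artifacts would have to inflate renal pyruvate by 50% in the second scan alone, against likely changes of a few percent.

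The whole-kidney bicarbonate-to-pyruvate ratio should therefore be higher after dichloroacetate than at baseline, with little change after saline. Bicarbonate is typically only a few percent of the pyruvate signal, so the numerator can rise substantially while barely depleting the denominator. A rise of tens of percent to around twofold is a rough expectation, depending on dose and baseline enzyme activity, and the planned acquisition should show it.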